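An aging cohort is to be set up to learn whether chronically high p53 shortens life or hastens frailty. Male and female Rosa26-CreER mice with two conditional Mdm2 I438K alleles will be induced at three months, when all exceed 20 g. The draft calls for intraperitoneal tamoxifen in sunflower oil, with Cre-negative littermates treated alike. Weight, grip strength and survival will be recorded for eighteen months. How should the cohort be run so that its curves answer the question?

A survival curve arises from every event that removes an animal, whatever its cause. For induced mutants, the rate of loss can be pictured as a sum:

Mutant rate = background + procedure + mutation + interaction of mutation with procedure.

Injected controls supply only the first two terms. The gap between the groups therefore contains the mutation's own effect plus the interaction, and no number of healthy controls will divide it between them.

In this line, the interaction overwhelms everything else. Intraperitoneal tamoxifen in sunflower oil brings on diarrhea, intestinal injury and weight loss to humane endpoints, so the draft would lose its mutants before they aged. Moving the same doses beneath the skin preserves essentially normal weight and gut histology while still producing efficient recombination and p53 accumulation. The design follows from that difference.

1. Eliminate the acute gut injury by inducing the whole cohort subcutaneously. Each mouse receives 3 mg on day 1, then 2 mg daily on days 2–4. Follow weights closely and observe humane endpoints.

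2. Establish that the mutation term is present by measuring recombination and p53 in a few extra animals soon after dosing.

3. Measure harm that survival misses. Mutants can look well for months while plasma lipase remains raised, a mark of pancreatic damage. Liver enzymes show a modest increase that fades.

4. Identify losses unrelated to genotype. Roughly two months after induction, hernias take some males to humane endpoints, among mutants and controls alike. Record these separately and allow for them in group sizes.

5. Check that the mutation term persists. Unswitched cells may gradually repopulate tissues, so a vigorous old mouse need not represent a lifetime of high p53. Measure recombination again at later time points and at necropsy.

Enroll the cohort with subcutaneous dosing, and reserve animals now for the early and late tissue checks.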